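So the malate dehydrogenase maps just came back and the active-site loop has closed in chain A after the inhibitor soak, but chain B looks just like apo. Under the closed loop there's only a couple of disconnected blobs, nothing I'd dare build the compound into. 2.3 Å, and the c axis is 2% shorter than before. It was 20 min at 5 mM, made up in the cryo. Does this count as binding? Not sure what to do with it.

It counts as a promising sign of binding, but not yet as a complex. Most likely the inhibitor is in chain A at partial occupancy after a short soak. Chain B may simply be held open by packing, so check its crystal contacts.

There are two other explanations worth testing. Sulfate, phosphate, citrate or a similar anion in your solutions could occupy the substrate site and close the loop, particularly if the blobs are compact and sit against the conserved arginines. Or the cryo could have dehydrated the crystal and pushed the loop shut. The 2% change in c fits either dehydration or binding. The deciding control is a 20 minute soak in identical cryo, with matching DMSO and no inhibitor. If the loop stays open, the compound is very probably responsible.

With the present data, finish refining the protein and loop, keep waters out of the site, and inspect the difference map. See whether the blobs match the inhibitor's most electron-rich groups, allowing for the rest being disordered. A polder map may help, though it can flatter a ligand that isn't there. The cell change will probably spoil an isomorphous difference map against your old apo data, so the mock soak may also give you a better reference. Leave the compound unbuilt for now.

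For the next round, soak in stabilizing mother liquor at 10 to 20 mM, solubility permitting, for two hours and overnight, then pass briefly through cryo containing compound. Replace competing anions if the crystals allow it. Unless the inhibitor occupies the cofactor site, include a set with 1 to 2 mM NADH or NAD+, matching your assay, since substrate-site ligands usually bind much better with cofactor present.

If longer soaks damage the crystals or the density stays broken, cocrystallize with 1 to 2 mM inhibitor, plus cofactor if appropriate, and screen afresh, because the closed enzyme may prefer different packing.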